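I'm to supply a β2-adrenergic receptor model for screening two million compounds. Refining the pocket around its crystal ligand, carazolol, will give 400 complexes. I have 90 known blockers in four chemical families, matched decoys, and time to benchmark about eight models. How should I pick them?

Keeping whatever matches the crystal pose is tempting, but that eliminates candidates before testing them. A rule drawn from typical successes loses the atypical ones unseen. In mass spectrometry, an intensity cutoff can keep a compound's main ion while deleting the faint companions needed to establish its mass.

Here I'd be judging the ligand, although screening uses the emptied pocket. A flipped pose can leave the best screener, probably by shaping room for another family, while near-native models can lose to the crystal.

So I won't filter on RMSD or contacts. I'll keep about 25 complexes by combined docking and protein-quality score, cluster their interaction fingerprints, and take each cluster's best scorer, singletons included. Then I'll benchmark these against the crystal, family by family, and confirm the winner on held-out blockers.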